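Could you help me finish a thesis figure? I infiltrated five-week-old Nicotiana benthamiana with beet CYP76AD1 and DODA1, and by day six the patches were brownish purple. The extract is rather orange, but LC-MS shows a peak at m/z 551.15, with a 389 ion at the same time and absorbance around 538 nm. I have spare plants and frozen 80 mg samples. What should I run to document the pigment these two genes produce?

A signal like yours arises when the introduced enzymes make betanidin and the leaf adds glucose on its own. In N. benthamiana, the expected product is mainly gomphrenin I, probably because a resident glucosyltransferase prefers position 6. Using beet genes does not guarantee betanin, which carries its glucose at position 5. Your mass, fragment and absorbance fit either compound, as well as isobetanin, so the figure must rest on retention time.

Your priority is to obtain both gomphrenin I and betanin standards. You can isolate the first from Gomphrena globosa flowers and use beetroot extract to place betanin and isobetanin.

Meanwhile, repeat the infiltration on the spare plants, adding a treatment with a cyclo-DOPA 5-O-glucosyltransferase and keeping some leaves uninfiltrated. The extra enzyme should give much more pigment, consisting of betanin with essentially no gomphrenin I. Collect several leaves at different times, as proportions can shift.

Grind each frozen sample and extract it on ice in 800 microliters of 50% methanol with 1 mM ascorbic acid and 0.5% formic acid. An orange extract can still contain gomphrenin I.

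Inject standards and samples on C18, ramping from 2 to 22% acetonitrile in 0.1% aqueous formic acid across 20 minutes. Proceed only if the standards separate. Display the 551.1 and 389.1 traces, plus 340.1 and 470 nm for vulgaxanthin I. Your coeluting 389 probably reflects glucose loss in the instrument, and free betanidin may never appear.

Finally, divide an extract and add a different standard to each portion. The matching compound will raise your main peak without splitting it. Show these traces beneath the standards and unspiked sample.

The basis for expecting gomphrenin I is narrow, so let these runs decide the label. Describe the host enzyme as a proposed explanation, since it has not been identified.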